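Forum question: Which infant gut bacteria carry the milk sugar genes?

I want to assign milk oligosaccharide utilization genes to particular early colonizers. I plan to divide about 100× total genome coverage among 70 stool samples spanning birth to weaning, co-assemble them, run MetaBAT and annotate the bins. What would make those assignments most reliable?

Best answer: Concentrate your reads in 10–20 samples from contrasting ages, keeping a coverage column for each. Your gene assignments depend on correct bins, and in simulated communities MetaBAT deteriorates as the same reads cover more samples, possibly from mishandling near-zero coverage. MetaGen's multinomial model of raw counts improves instead, given species with differing trajectories.

Different labs get different results, so simulate your 100× at several sample counts and score both programs. Budget for about 15 samples with MetaBAT, or choose MetaGen if you need all 70.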